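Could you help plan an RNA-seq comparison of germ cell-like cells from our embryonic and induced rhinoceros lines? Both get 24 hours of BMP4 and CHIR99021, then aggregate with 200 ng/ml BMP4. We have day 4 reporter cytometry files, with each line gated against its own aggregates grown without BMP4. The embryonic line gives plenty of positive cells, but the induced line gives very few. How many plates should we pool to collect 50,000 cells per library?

Recheck the induced line's yield before scaling up. After BMP4 and a WNT agonist, further BMP4 can suppress germ cell induction in some lines. Your gating sample may be your richest source of cells, and a threshold set above it would hide positives in every tube.

First, regate the existing files against undifferentiated and reporter-free cells acquired at matching settings. Score the BMP4-free aggregates as an experimental sample.

Next, leave preinduction alone and test 0, 20, 60 and 200 ng/ml in equally replicated aggregates. Support for omission is limited, so confirm the winner in a fresh induction. Verify SOX17, TFAP2C, POU5F1 and NANOS3 expression and lowered SOX2 in sorted cells.

Choose by day 4 percentage and yield, then calculate:

Aggregates per library = 50,000 / (positive fraction × live cells per aggregate × sort recovery).

Measure recovery in a pilot sort. If the lines need different doses, also sequence both at a shared dose where feasible, because otherwise a response to BMP4 could be mistaken for a difference between lines.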